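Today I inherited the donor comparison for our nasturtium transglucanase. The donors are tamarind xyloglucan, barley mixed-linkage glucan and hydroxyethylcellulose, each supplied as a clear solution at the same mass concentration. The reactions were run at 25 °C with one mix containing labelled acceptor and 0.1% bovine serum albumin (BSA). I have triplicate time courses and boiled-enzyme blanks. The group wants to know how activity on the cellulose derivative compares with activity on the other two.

Seeing cellulose and 0.1% BSA together makes me pause. With insoluble donors such as paper or cotton, that recipe can badly understate activity, probably because the enzyme clings to fibres and meets few chains. Soluble donors escape the loss, so the ratio becomes skewed. For such a job I would take BSA into the percent range on every donor and measure how much enzyme could be eluted from the solid.

However, all three of my donors are in solution. Hydroxyethylcellulose is made from cellulose, but it dissolves in water, and these tubes contain no fibres to hold the enzyme. The routine mix is appropriate, and I can analyse the existing data in the ordinary way.

1. I will subtract each donor's boiled-enzyme blank from its readings, since different polymers may carry over different amounts of unreacted label.

2. I will plot corrected product against time for each replicate and fit the initial linear portion, leaving out late points where the curve flattens.

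3. I will divide each slope by the amount of enzyme added, then calculate the mean and standard deviation for each donor.

4. I will calculate relative activity as 100 × the rate on a donor ÷ the rate on xyloglucan, carrying through the uncertainty in both rates. I will also compare hydroxyethylcellulose directly with the barley glucan. Any rate indistinguishable from background will be listed as below detection.

5. I will give the donor and acceptor concentrations, pH, temperature and BSA concentration beside the table, because the ratios apply to those conditions.

I will write out hydroxyethylcellulose in full so that nobody takes its value for activity on cellulose fibres. There is no reason to order extra albumin or repeat the reactions, and the group can have the comparison this afternoon.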